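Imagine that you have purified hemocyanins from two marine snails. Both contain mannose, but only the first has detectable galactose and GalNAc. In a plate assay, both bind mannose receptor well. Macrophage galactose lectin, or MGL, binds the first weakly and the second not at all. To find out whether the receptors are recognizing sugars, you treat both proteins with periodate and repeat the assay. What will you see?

Take the pairs one at a time. Mannose receptor already finds exposed sugars on both proteins, so oxidation should cost it binding. MGL has no apparent ligand on the second protein, so that signal should stay flat. For MGL on the first protein, predict an increase.

How can destroying sugars help a lectin? Periodate only opens rings that carry adjacent free hydroxyls. Galactose or GalNAc substituted at carbon 3 comes through intact, perhaps with less obstruction around it. That picture is unproven, and we have few examples, so vary the dose and include a mock treatment.

Add PNGase F as a separate comparison. It should weaken mannose receptor binding but will probably leave MGL where it started. Remember that some glycans, including all O-linked ones, resist this enzyme.

Your second snail now supplies a useful control. If aldehydes simply trapped MGL, both oxidized proteins should light up. Follow a selective rise with aldehyde reduction, EDTA inhibition and sugar competition. Both treatments leave carbohydrate behind, and a lectin can still recognize it.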